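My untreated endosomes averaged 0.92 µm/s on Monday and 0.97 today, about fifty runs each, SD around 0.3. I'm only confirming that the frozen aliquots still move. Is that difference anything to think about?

No, that difference is well within sampling noise. With an SD of 0.3 and fifty runs, each mean has a standard error of about 0.04 µm/s, and the difference between them has a standard error of about 0.06. Your gap of 0.05 is smaller than that, and you'd see one at least as large about 40% of the time if nothing had changed. A degree or so of room temperature could also shift motor speed by that much.

Both values are around 1 µm/s, which is a healthy speed for endosomes, so your aliquots still move and you can go ahead and use them.

For future checks, jot down the temperature and roughly what fraction of the endosomes move. A deteriorating aliquot often shows fewer movers while the survivors still run at normal speed.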